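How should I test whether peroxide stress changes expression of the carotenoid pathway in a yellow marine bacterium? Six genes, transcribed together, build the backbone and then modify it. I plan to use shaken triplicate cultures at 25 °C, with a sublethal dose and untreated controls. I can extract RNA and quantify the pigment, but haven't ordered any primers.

Best answer: With several genes under common control, it's tempting to order one primer pair for the lot. But stress can move such genes differently, probably through uneven production or decay along the RNA. The support comes from limited work in another bacterium, so this is something to check in yours.

If your backbone transcript stayed flat while a modifying enzyme's rose, a backbone assay would have you dismiss a pathway that was responding.

Co-transcription can't extend one gene's result to the other five, least of all a null. Order six pairs, plus references. Sample before dosing, through the stress and into recovery, recording growth and pigment per cell too. Analyze each gene by itself. If two seem to disagree, see whether their Cq difference shifts with treatment, which cancels reference error, and confirm with a second amplicon. Write that the whole pathway responds only if all six agree.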